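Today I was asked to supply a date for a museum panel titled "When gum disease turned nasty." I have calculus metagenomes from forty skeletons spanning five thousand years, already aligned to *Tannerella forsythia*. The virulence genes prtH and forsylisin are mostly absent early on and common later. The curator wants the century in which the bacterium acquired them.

A quick answer could date an event that never happened. My early samples may hold *Candidatus* Tannerella abscondita, a sister species that aligns to *T. forsythia* and lacks both genes. Ancient *T. forsythia* already had them.

So I will assemble and bin each metagenome, cluster the good bins with genomes from across *Tannerella* at 95% average nucleotide identity, and confirm the clusters on marker trees. Then I can pick references and recount the genes from reads within each species. If the rise disappears, the panel should describe two species.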